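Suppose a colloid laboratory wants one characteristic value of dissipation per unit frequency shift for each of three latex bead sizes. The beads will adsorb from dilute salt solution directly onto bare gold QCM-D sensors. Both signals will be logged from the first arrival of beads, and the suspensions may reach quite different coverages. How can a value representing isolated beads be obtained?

At small surface density N, each bead contributes separately, so |Δf| ≈ bN and ΔD ≈ cN. Their ratio tends to c/b, independent of the amount bound. Adding a first-order crowding term gives ΔD/|Δf| ≈ c/b + k|Δf|.

Tethered liposomes and exosomes instead show a power-law drift that makes this intercept depend on the fitting window. These beads sit directly on gold and have no such drift.

Zero both signals before adsorption, fit the low-coverage ratio linearly against |Δf|, and report the zero-shift intercept for each size.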